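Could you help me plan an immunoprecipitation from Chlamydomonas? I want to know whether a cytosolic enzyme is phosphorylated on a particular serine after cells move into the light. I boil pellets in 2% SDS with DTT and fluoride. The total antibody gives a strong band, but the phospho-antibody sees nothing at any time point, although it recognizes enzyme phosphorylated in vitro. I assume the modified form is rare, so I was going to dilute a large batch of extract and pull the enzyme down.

Spend one gel on your extraction before scaling up. Boiling cells in SDS can leave a protein easy to detect while its phospho-signal disappears, even with fluoride present. A pull-down would then concentrate protein that has already lost the signal. Your in vitro control cannot warn you because it never went through extraction.

1. Divide one illuminated culture in two, pellet at 4°C, and freeze immediately in liquid nitrogen.
2. Boil one pellet in your usual buffer.
3. Take up the other in about 300 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF, and protease inhibitors. Beat with 0.5 mm glass beads for about three one-minute rounds, icing between them. These are yeast settings, so check breakage under the microscope. Aim for 5 µg of protein per µl.
4. Mix this lysate with SDS loading buffer. Give half five minutes at 95°C and keep half unheated.
5. Run about 50 µg of each preparation on one gel, probe with both antibodies, and divide phospho-signal by total signal. This ranks the preparations without giving the fraction phosphorylated.

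If only bead lysis gives a band, your earlier blanks depended on preparation. If heating that lysate removes the band, stop heating your samples. If both halves keep it, suspect something else about the boiling protocol. Should everything stay blank, add phosphorylated enzyme before lysis to check recovery, and then revisit the pull-down and light conditions.

Verify any new band. It should disappear with phosphatase, shift when the enzyme is tagged, and be absent from excess unphosphorylated enzyme and a viable site mutant.

The evidence for this failure is limited to one yeast site and does not show that heat removes phosphate. Most phosphoserines survive brief boiling, and cold lysates can retain phosphatase activity, so keep your protocol if it does at least as well.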